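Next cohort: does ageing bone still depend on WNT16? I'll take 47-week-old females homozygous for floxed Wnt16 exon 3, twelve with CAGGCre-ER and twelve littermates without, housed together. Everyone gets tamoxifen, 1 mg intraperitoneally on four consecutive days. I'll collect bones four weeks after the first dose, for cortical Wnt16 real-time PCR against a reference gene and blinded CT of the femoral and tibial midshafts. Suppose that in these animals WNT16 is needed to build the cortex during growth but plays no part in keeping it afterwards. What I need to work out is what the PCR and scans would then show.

Let's imagine we end up with the wrong answer: the Cre mice have thinner cortices, the PCR confirms knockdown, and we conclude that old bone needs WNT16. What could our controls have missed? Everyone received tamoxifen, so its own effects on bone are shared. But we only look at the end, so we can't see when deletion happened. CAGGCre-ER can recombine somewhat without tamoxifen, and loss during growth could leave a thin cortex that we would blame on adult deletion.

How much leak would that take? We would need to lose a substantial share of Wnt16 in the bone-forming lineage during the first two or three months. Leak accumulating after growth does nothing under our supposition, so the mice's age is less worrying than it sounds. Uninduced recombination is usually confined to a minority of cells, and WNT16 is secreted, so intact neighbours can partly cover for them. A small early leak would probably shift thickness less than the few percent that twelve per group can resolve. Toxicity from the transgene itself is also possible, but we have no particular reason to expect it to remove measurable midshaft bone.

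We could also be misled by the PCR if it detects a residual transcript lacking exon 3. Placing a primer or probe within that exon settles this. Four daily 1 mg doses should give substantial recombination, and four weeks is ample for the old message to disappear.

So we should see cortical Wnt16 mRNA fall sharply in the Cre mice, though probably not to zero, while femoral and tibial cortical thickness and area remain essentially the same as in their littermates. Both groups built their cortex with WNT16 and no longer need it. If a deficit did appear, we would check untreated mice of both genotypes for recombination and thinning before attributing it to adult loss.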